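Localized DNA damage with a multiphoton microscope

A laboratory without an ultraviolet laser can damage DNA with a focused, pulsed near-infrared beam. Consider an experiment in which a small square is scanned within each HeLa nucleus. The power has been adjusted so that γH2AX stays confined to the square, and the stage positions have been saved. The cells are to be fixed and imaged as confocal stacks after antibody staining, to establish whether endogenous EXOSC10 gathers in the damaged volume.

The usual practice is to irradiate otherwise untreated cells and look for a bright square, but this tends to underestimate EXOSC10 recruitment. Most of the protein lies in nucleoli, which dominate the image and probably limit the supply available elsewhere. Changing the laser does not change that distribution. The remedy is to disperse the nucleolar pool before making the lesion.

Begin by confirming that nucleoli dominate the staining in undamaged cells. Then treat with 40 nM actinomycin D, about 50 ng/mL, for one hour, and verify that signal shifts from nucleoli to nucleoplasm. Concentration is the critical variable. This dose preferentially blocks ribosomal RNA synthesis by polymerase I, whereas a dose such as 8 µM also inhibits polymerase II and impairs the recruitment being sought. Continued ethynyl uridine incorporation in the nucleoplasm confirms that transcription there persists.

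For the experiment itself, dilute a 40 µM stock 1:1,000 into each dish, timed so that every dish reaches the microscope after one hour. Any replacement medium must contain the same concentration. Multiphoton damage does not require the overnight BrdU used at 365 nm, so retain the established damage conditions. Scan a square clear of the nucleoli, fix at 30 minutes and at any earlier times of interest, and stain for both EXOSC10 and γH2AX. Express recruitment as the percentage of γH2AX squares enriched for EXOSC10, examining 20–30 cells per preparation in three experiments. All groups being compared need equivalent release.

The evidence for this pretreatment is qualitative and comes from laser stripes in HeLa cells, so judge its value on a new instrument against an irradiated, drug-free dish. Examine γH2AX after the drug alone as well, because actinomycin D intercalates into DNA and stresses nucleoli. Enlarging the free pool may alter the strength and speed of accumulation, and the treatment should be left out of assays of repair efficiency, RPA or RAD51.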